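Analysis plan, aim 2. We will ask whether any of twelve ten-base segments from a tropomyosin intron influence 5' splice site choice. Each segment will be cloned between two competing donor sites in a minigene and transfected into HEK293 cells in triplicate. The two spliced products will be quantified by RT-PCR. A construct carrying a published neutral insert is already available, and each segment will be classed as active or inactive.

The published insert will not define the baseline alone. Although chosen for lacking exonic enhancers and silencers, it could contain an intronic element that suppresses the intron-proximal donor, making equally suppressive segments appear inactive. We will screen it and seven unrelated ten-base controls, junctions included, against exonic and conserved intronic motifs. All eight will be transfected, because screening misses some activity. Segments will be compared with the controls' mean distal use, distal / (distal + proximal). Only controls that both match a motif and shift as predicted will be reclassified, and we will report each.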